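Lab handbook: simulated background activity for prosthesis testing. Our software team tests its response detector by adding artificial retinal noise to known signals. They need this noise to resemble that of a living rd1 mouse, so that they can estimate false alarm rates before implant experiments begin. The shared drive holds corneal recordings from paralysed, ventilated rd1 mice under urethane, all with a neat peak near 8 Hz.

The important detail is urethane, which slows the rd1 rhythm and narrows it to about 1 Hz. Noise copied from these files would be too predictable, making the false alarm estimates unreliable.

1. Record again under ketamine/xylazine, because its 10-15 Hz peak, about 5 Hz wide, matches isolated retina in frequency. Paralysis and ventilation can stay, with anaesthetic depth monitored, since neither causes the shift.
2. Fit centre and width from the new spectra alone, because pooling would mix different rhythms.
3. Vary both in the simulation, because the evidence is limited and awake values are unconfirmed.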